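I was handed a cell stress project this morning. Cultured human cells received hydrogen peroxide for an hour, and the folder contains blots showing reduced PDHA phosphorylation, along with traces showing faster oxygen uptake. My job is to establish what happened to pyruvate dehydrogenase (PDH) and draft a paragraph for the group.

Both readouts tempt me to write "activated," yet I should expect inhibition. Reversible oxidation of the DLAT subunit at Cys488, Cys586 and Cys618 can override dephosphorylation, while glutamine supplies the extra respiration.

My priority is a direct activity assay, normalized to protein, on mitochondria isolated with phosphatase inhibitors. I must read every buffer recipe, since a reductant could wipe out the effect. I will also match density and timing, because cells can clear nearly all the peroxide within half an hour.

In parallel, I need DLAT's oxidation state. I will block free thiols with N-ethylmaleimide at lysis, reduce with DTT, and label with PEG-maleimide, removing excess reagent between steps. Beside a control lacking DTT, my DLAT blot should show up to three DTT-dependent shifted bands. I will divide each by the unshifted band in its lane. A band near 210 kDa on a nonreducing gel would support intermolecular disulfides.

Next comes causation. If the deficit persists in dichloroacetate, phosphorylation is an unlikely explanation. Trolox rescue would favor oxidation, though Trolox can lower phosphorylation too. My best test is replacing DLAT with the triple cysteine-to-serine mutant, which should withstand peroxide. Single mutants give only partial protection. Each line needs its own untreated control, as the triple mutant starts out more active.

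For flux, I will give carbon-13 glucose for five to ten minutes and calculate labeled citrate over labeled pyruvate. I will also repeat the traces with and without glutaminase inhibition.

Not every lab sees this pattern, and the mutant evidence comes from HEK293T cells, so my own assay has to settle the direction. Until then, my paragraph will say: "Inhibitory PDHA phosphorylation declined after peroxide. We have not measured PDH activity, which DLAT oxidation may nonetheless have reduced."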